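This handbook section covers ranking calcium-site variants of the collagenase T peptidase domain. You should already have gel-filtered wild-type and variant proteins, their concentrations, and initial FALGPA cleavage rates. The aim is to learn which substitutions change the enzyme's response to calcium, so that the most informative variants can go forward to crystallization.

Establish reversible metal removal in wild type before ranking anything.

1. **Use 10 mM EDTA overnight at 4 °C, alongside a mock.** Do not substitute 1,10-phenanthroline. The activity it removes returns with neither zinc, calcium nor both, which could be mistaken for a variant's defect.
2. **Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2.** Leftover chelator would capture added metals.
3. **Give treated and mock protein nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both.** Incubate at 0.1 mg/ml for 30 minutes at 4 °C. Rescue needs both metals, so compare calcium responses with zinc present.
4. **Fit Vmax over 0.03–3.5 mM FALGPA.** Use 10 µg/ml enzyme in matching buffers at 25 °C and 345 nm. Repeat triplicates independently, because scatter hides small effects.
5. **Include a 1 mM EDTA assay for the lowest baseline.** Activity survives overnight chelation, so expect only about fourfold rescue.
6. **Normalize to each protein's doubly supplemented mock.** Unsupplemented stocks can be half active.

Other labs report mixed outcomes, so verify recovery after both chelators with your own constructs.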